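A hasty reader, seeing that an enzyme and its active-site mutant both stop yeast growing, would decide that catalysis is irrelevant. But the mutant probably retains a little activity, which becomes sufficient when its gene is strongly induced. At low expression, the two can behave quite differently.

Calcium oscillations invite the same misreading. They can continue when ORAI entry channels carry disabling pore mutations, though they die away when all three channel genes are deleted. A minute influx probably sustains them. In both cases, a small remainder seems to produce a large effect.

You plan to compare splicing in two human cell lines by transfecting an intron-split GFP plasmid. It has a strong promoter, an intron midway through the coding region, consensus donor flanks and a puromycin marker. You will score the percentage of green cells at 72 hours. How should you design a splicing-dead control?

You need a true zero from an impaired component, under conditions that favour whatever function is left.

| Part | Yeast | Calcium | Reporter |
|---|---|---|---|
| Impaired element | Active site | Pore | Splice donor |
| Probable remainder | Slight catalysis | Slight influx | Some splicing |
| Probable magnifier | Strong induction | Store refilling | Many plasmids |

Expect a lightly mutated control to read high, falsely suggesting that fluorescence doesn't depend on splicing.

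The table cannot tell you how many changes are enough. That is a particular finding, so far from one intron: with consensus flanks, either single donor substitution keeps a substantial population green. Two donor changes, or one plus an altered flank, switch it off. Substitute both of the first two intron bases, and test the construct in each line beside the parent, with a fluorescent transfection marker. Require background-level signal, and record intensity as well, because percent positive can saturate.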